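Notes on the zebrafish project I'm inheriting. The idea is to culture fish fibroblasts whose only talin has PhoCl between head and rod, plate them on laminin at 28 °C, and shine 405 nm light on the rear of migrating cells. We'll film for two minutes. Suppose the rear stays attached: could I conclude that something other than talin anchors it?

That argument has the form "we cut it and nothing fell," with the cut taken on trust. A support that survives the attempt to remove it looks exactly like a backup support. I can't rescue the argument by saying that tension must drag the pieces apart, because release speed under load has to be measured.

Here the supposed cut is PhoCl, and the supposed backup is some other laminin anchor. In the talin where they have been tried, PhoCl and PhoCl2c don't collapse cells even with extended exposure at about 1,000 mW/cm². Since no one knows why, I can't be certain that this extends to fish cells at 28 °C. But I could end up hunting for an anchor that doesn't exist. Only seeing head and rod separate would make the negative result meaningful.

So I'll propose head–mCherry–AsLOV2 plus Zdk2–YPet–rod, split at the position matching talin-1 residue 447. The pair needs no covalent bond to bear talin-scale loads for minutes in darkness. I'll take V416L, since wild type rebinds faster and collapses only some cells. Once dark rescue is confirmed in our cells, I'll pulse the rear at 458 nm, starting around 3 mW/cm², and image at 514 and 561 nm. If the response is weak, I'll shorten the intervals, staying below exposures that affect a light-insensitive control. I'll look for a second anchor only if the rod leaves the head and the rear still holds.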